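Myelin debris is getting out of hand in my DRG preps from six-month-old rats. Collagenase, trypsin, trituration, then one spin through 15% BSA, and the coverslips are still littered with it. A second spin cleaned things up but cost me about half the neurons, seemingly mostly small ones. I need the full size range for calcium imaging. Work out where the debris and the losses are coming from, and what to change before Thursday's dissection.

The debris most likely comes from nerve and root stumps, which are heavily myelinated at six months. The small neurons sediment slowly, so they probably get discarded with the interface at each spin. On Thursday, I'd trim harder and do one longer spin.

1. Cut the roots and nerve flush with each ganglion, and peel off loose sheath.
2. Triturate gently, since force shreds myelin into fragments that separate poorly. Use eight to ten passes with a fire-polished pipette and DNase I (about 50 µg/ml), collect the supernatant, and repeat on the remaining chunks.
3. Strain at 100 µm and layer 1 to 2 ml over 5 ml of 15% BSA. Split large preps between tubes, because a thick myelin band traps cells.
4. Spin at about 300 g for 10 minutes in a swinging bucket, brake off. Remove the myelin band first, then transfer the pellet to a clean tube with a fresh tip.
5. Let neurons attach to polylysine and laminin for two hours, then rinse gently.

Check the discarded layers under the microscope. Small neurons in the BSA call for a longer spin, while neurons caught in the band call for a lighter load.

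If it's still dirty, replace the BSA with 12.5% over 28% Percoll (about 1,300 g, 10 minutes), comparing soma diameters against an unspun aliquot.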